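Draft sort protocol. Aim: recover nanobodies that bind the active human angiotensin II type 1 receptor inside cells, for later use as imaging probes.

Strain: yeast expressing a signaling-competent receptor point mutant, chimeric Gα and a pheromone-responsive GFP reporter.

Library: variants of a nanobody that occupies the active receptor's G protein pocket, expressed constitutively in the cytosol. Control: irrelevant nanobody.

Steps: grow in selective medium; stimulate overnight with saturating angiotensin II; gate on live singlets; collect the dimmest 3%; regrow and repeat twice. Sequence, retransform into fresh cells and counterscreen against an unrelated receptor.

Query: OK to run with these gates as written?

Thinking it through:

The dim gate treats better binding as less signaling. That follows if the nanobody competes with G protein for a fixed number of receptors, so I'd like to check whether that describes your cells.

Dead cells and doublets are already gated out. Reporter loss and pathway mutations will also look dim and could accumulate over three rounds, but retransformation should expose those, and the counterscreen should catch general pathway inhibitors. They cost you efficiency without necessarily misleading you.

Receptor number bothers me more. Human GPCRs often fold and traffic poorly in yeast, leaving only a small functional pool at the surface. Your nanobody is present throughout receptor synthesis and overnight stimulation, so a binder could stabilize the receptor and enlarge that pool. If it dissociates often enough to let G protein in, the extra receptor could outweigh the competition, making real binders neutral or even brighter than the control. Alternatively, it could retain receptor inside the cell and look dim for a different reason. Saturating agonist further hides partial inhibition if the reporter is near its ceiling.

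Would your later steps reveal this? They only examine what you collected, so they cannot recover binders discarded in round one. The irrelevant nanobody sets a baseline but says nothing about which way binding moves it. And a reversible binder that spares signaling may be exactly the imaging probe you want.

I wouldn't commit to these gates yet. Inhibition remains plausible, and I can't confidently predict the direction, but the whole sort depends on it. First run the parent nanobody beside the irrelevant one in this strain, across an angiotensin II titration including zero, with your overnight timing. If the parent is clearly dimmer, proceed at the dose giving the best separation. If it is brighter, collect the bright side, and if it is indistinguishable, switch to a direct binding readout.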